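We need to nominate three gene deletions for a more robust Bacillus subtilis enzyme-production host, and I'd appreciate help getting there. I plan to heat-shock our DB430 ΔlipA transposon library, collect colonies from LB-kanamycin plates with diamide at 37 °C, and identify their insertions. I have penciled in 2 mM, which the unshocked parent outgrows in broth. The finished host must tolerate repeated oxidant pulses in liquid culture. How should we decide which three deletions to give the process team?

Your nominations depend on recovering candidates, and at 2 mM you will recover none. After heat shock, this library produces no colonies on that agar within 40 hours at just a fifth of that concentration.

Begin with a small set of fresh selection plates containing 100, 200 and 400 µM diamide, and one without any. Use the real library, heat shock, kanamycin and planned cell density. Examine them at 16, 24 and 40 hours, and run the screen at the level that gives sparse, separate colonies. Expect that to be about 200 µM, since half as much admits poorly tolerant satellites.

Then retest every pick, as most won't beat the parent in broth. Put 10 µL of overnight culture into 200 µL of LB with 2 mM diamide, and record growth for 30 hours beside three parental wells. Keep clones that reach OD600 0.5 ahead of the parental mean by more than one standard deviation.

Rebuild those as clean deletions to exclude secondary mutations. The best mutant changes with the dosing conditions, so compare the deletions under your repeated pulses and nominate the top three from that test.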